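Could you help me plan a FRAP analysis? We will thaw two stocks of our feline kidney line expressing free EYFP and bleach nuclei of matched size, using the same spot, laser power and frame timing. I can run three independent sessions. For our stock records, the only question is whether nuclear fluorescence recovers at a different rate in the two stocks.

Comparing half-times will do. Model choice matters when you turn nuclear recoveries into diffusion coefficients and claim that most molecules changed speed. Then you would check each condition for a possible slow pool, on which labs' findings conflict. You ask only whether recovery differs, with settings and nuclear sizes matched, so you make no claim about pools.

Subtract background, correct for imaging fade, and find when each curve gets halfway from its first postbleach value to its plateau. Average by stock within each session, and report the difference with a confidence interval.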